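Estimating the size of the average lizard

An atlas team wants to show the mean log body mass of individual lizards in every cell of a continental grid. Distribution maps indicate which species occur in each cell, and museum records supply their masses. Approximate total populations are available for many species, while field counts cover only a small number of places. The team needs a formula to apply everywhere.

A cell holds S species with log masses t. Local conditions determine their abundances n, so a complete census would give

Σnt/Σn = Σt/S + Cov(n,t)/mean(n),

where the covariance uses divisor S. Distribution maps supply the first term. The second vanishes when abundance is uncorrelated with the trait, however uneven the abundances are.

Now introduce weights w, equal to total population divided by range area. The same identity gives

Σwt/Σw = Σt/S + Cov(w,t)/mean(w).

Weighting therefore helps only if its added term approximates the real one. But w ignores local conditions and can span orders of magnitude. Its term can be large where the real term is near zero, in which case it contributes mostly error.

The starting estimator is thus Σt/S, taken over every species present.

Weak covariance is an assumption supported mainly by winter birds, so correlate log abundance with t within the counted lizard sites. Regress mapped values on Σnt/Σn at widely spaced, held-out sites, expecting slopes below one. Adopt w only if R² and slope show an improvement on identical species sets.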